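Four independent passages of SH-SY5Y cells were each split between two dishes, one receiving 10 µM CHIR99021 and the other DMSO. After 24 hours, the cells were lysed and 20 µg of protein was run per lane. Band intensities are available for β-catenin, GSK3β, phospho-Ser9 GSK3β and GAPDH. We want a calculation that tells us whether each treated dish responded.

Within the linear range, a band's intensity is proportional to the amount loaded multiplied by that protein's abundance. Dividing by a stable reference cancels loading, and dividing by vehicle cancels antibody sensitivity:

F = (band/GAPDH in treated cells) / (band/GAPDH in matched vehicle).

Requiring F(total GSK3β) = 1 would assume that the drug changes activity alone. However, CHIR99021 can also lower GSK3β abundance, including in these cells at this dose and duration. That requirement could therefore reject responding dishes, and GSK3β cannot serve as the loading reference.

Next, the fold change in the phospho/total ratio equals F(phospho)/F(total). If phospho stayed at 1 while total fell to 0.5, the ratio would double with no added phosphorylated protein. Always report both components. Since the drug acts without Ser9 phosphorylation, that signal should not decide acceptance.

What remains is the consequence of inhibition. Active GSK3 marks β-catenin for destruction, so pass a dish when loading is comparable and F(β-catenin) rises beyond vehicle variation. No universal cutoff exists, so set yours from independent pilot batches, ideally confirmed by AXIN2 induction.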